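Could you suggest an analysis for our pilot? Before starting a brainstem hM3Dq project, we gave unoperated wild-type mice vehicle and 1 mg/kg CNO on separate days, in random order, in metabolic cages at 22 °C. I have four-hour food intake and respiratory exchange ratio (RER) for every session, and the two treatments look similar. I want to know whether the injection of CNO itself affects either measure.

Data like yours come from the drug acting in animals with no designer receptor. In mice expressing hM3Dq, 1 mg/kg can overdrive neurons into causing torpor-like suppression, so you would titrate towards 0.03 mg/kg while tracking temperature and expenditure. Your wild-type mice have no hM3Dq to drive, so a simple paired analysis is right. Subtract each mouse's vehicle value from its CNO value, and report mean differences with 95% confidence intervals. If those exclude changes large enough to matter, conclude that this dose alone has little effect on either measure.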